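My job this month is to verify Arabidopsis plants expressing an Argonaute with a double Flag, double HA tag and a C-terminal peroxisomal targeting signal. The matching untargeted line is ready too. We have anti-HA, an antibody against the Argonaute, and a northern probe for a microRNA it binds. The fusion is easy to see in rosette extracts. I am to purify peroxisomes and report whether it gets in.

That HA-containing tag catches my eye. Such fusions can deliver RNA well while scarcely showing in purified peroxisomes, despite strong bands in whole extract, and our Argonaute antibody may fare no better. The evidence is limited and the reason unsettled, so I will let the northern decide. Across biological replicates, the microRNA should be in both rosette extracts but only the targeted line's peroxisomes, with similar hydroxypyruvate reductase recovery. I will use a loading series to blot more peroxisomal protein for Argonaute than for that marker, stating the difference. If the microRNA arrives, the line stays.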